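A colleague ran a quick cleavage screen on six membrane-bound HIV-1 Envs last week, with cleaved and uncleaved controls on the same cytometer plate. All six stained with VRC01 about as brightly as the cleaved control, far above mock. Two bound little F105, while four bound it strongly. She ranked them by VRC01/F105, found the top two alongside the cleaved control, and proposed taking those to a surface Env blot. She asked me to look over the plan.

This ratio misleads when shielding of the CD4 binding site pushes VRC01 down toward background along with F105, making a cleaved Env look like a failure. Expression then has to be measured at another site. Here, however, every Env bound VRC01 strongly, so the site is accessible and the numerators are sound. The four low ratios come from substantial F105 binding, as expected of uncleaved or open protein. Her ranking stands without further staining, and I told her to blot the top two as planned.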